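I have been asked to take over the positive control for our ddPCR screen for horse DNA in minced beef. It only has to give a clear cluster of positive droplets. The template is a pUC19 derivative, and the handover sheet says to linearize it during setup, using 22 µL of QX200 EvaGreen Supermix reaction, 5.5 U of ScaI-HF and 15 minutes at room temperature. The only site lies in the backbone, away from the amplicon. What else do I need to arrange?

The enzyme on the sheet is ScaI-HF, and that settles it for me, since it opens plasmids like this one at this dose in this mix without warming. Had the sheet said BamHI-HF or HindIII-HF, I would expect the DNA to stay supercoiled and would be choosing a replacement and pouring a gel. Some circles survive ScaI-HF too, but I will get my positive cluster regardless, and a backbone cut cannot harm the target. I'll follow the sheet unchanged and put the control on the next plate.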